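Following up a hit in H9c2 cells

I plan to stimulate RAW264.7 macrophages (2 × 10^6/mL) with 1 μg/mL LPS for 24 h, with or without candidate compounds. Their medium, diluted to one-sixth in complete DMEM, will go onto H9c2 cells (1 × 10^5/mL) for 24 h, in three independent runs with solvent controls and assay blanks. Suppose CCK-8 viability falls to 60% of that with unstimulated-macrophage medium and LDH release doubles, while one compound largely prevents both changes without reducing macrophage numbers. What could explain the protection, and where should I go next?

The compound most likely reduces macrophage release of injurious mediators such as TNF-α, although it could also travel in the medium and protect H9c2 cells directly.

Agreement between CCK-8 and LDH supports real protection, and macrophage loss does not explain it. Residual LPS is at most about 170 ng/mL, well below the micrograms per millilitre usually needed for comparable H9c2 injury, and the protected group receives it too, so it is an unlikely cause of the damage.

Next, compare treating the macrophages with adding the compound, at the matching final concentration, to stimulated medium after collection. If only macrophage treatment protects, measure TNF-α, IL-6, nitrite and NF-κB activation, then neutralise the leading mediator.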